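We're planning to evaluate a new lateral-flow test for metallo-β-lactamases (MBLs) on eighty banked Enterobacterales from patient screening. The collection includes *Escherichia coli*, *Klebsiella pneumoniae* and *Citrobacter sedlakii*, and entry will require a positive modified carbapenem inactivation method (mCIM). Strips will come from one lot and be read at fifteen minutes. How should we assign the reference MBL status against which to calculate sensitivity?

Your reference has to identify a protein, whereas your entry criterion measures the combined work of a great many bacteria. At high density, trace activity adds up. And if you classify that activity by adding an inhibitor during growth, a setback to the bacteria may be credited to inhibition of the protein.

The convenient choice, adding EDTA to make the eCIM, invites that mistake. Every false MBL in your reference would turn a correctly negative strip into an apparent miss, understating sensitivity.

This matters for your *C. sedlakii*, which can be mCIM and eCIM positive with just the chromosomal class A enzyme SED-1. EDTA possibly acts by suppressing the cells, though the supporting evidence is narrow.

Build the reference from several results, blind to the strips. Collect carbapenem and ceftazidime-avibactam MICs and carbapenemase PCR, and accept a positive eCIM where resistance and genotype agree. For discordant isolates, run imipenem and imipenem-relebactam mCIMs. A zone reopened by relebactam supports a serine enzyme, judged against serine and MBL controls because no cutoff is validated. Don't assign negative status from low MICs and negative PCR, which true MBL producers can share. Complete the inhibitor work and sequence the unresolved isolates before calculating anything.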